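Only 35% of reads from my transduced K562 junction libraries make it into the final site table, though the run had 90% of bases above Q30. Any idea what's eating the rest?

My best bet is internal vector reads. If this is an LTR-primed library, the primer binds both LTRs, so about half the product can be vector, making 35% unremarkable.

Count reads after each pipeline step, then align a few hundred rejects to your plasmid and the genome.

1. Vector or plasmid matches call for a blocking oligo or a digest after ligation that cuts the internal product.
2. Short inserts and dimers need a tighter bead cleanup, around 0.8x.
3. Reads lacking the LTR end suggest mispriming or overstrict matching, so raise the annealing temperature or allow two mismatches.
4. Multimappers are usually repeats and can be reported separately.

If rejects pile up at one unique locus, an identity cutoff may be discarding a clone whose flank differs from the reference. Try filtering on mapping quality and an intact junction instead.

Check whether duplicate removal counts as loss, too. Otherwise, if unique sites plateau when you subsample, you can use the data as they are.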